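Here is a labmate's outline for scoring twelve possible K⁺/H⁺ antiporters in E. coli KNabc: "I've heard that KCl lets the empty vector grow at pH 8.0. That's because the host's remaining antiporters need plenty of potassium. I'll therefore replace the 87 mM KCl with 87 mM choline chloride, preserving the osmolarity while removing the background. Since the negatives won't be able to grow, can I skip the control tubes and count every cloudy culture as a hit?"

Counting every cloudy tube could give you twelve hits without a single antiporter among them. KCl does let negatives grow at pH 8.0, but potassium use by the host's antiporters is only one possible explanation. Another is that KCl helps through osmolarity or ionic strength. Choline chloride preserves both, so it might preserve the background, and without controls you couldn't tell.

What is known to work is leaving the KCl out with nothing in its place. Don't reach for pH 8.5 as an alternative, because that can stop a true positive along with the negatives. I would revise the outline as follows.

First, make the test broth from 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, pH 8.0, without added KCl, NaCl or substitute salt.

Second, restore the controls. You need empty vector, RDD or UmpAB as the K⁺ carrier, and Halomonas alkaliphila NhaD as a sodium antiporter that doesn't move K⁺.

Third, grow starters at pH 7.0, also without added KCl, to an OD600 of 1.0. Dilute them 1:100 into test broth and a matching pH 7.0 broth, and read after 24 hours at 37 °C.

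Fourth, make sure the controls behave before committing the candidates. All should grow at pH 7.0, and only the K⁺ carrier at pH 8.0. NhaD growing beside a clear vector tube means that rescue isn't potassium-specific. If separation is poor, try adjusting the pH or KCl.

Fifth, score the twelve alongside the controls. Record failures as unresolved, because the separation seen with RDD and UmpAB, which also carry Na⁺, may not hold for K⁺-only, low-affinity or poorly expressed proteins.

Finally, measure antiport for each hit in everted vesicles with sodium-free KCl, since a protein with higher sodium affinity than NhaD could be using trace Na⁺.

Drop the choline chloride and put the three controls back.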